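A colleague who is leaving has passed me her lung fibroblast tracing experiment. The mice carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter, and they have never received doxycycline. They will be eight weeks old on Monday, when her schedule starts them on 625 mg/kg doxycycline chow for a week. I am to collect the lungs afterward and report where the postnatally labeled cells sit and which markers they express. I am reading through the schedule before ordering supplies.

My first question is whether the drug will reach the animals I want to label. That is doubtful when induction starts at birth, because nursing pups depend on milk, which probably carries too little doxycycline. For newborns I would inject 100 mg/kg intraperitoneally at P0 and keep the dam on medicated food.

These mice are eight weeks old, however. They were weaned long ago and will eat the pellets themselves, so milk plays no part and I have no reason to add injections. Her schedule can stand.

I will order the chow, make it their only food from Monday, and confirm that they are eating. A few mice of the same genotype will stay on the regular diet to show background recombination. After collection, I will record the share of PDGFRα-positive cells with tdTomato as my routine measure of efficiency. Then I will map the labeled cells and score their markers, describing them as the population that expressed the driver during the week of feeding.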